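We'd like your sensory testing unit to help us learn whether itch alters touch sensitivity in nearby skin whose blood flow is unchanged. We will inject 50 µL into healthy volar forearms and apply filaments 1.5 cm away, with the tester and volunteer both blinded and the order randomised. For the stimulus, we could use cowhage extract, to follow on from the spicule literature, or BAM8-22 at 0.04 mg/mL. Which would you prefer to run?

The commonest objection to BAM8-22 is that it can release mast-cell histamine, but at your low concentration any redness should stay well short of the filaments.

We are more concerned about following a literature while departing from its means of delivery. When an agent is known for leaving something untouched, that may only mean that it never got there. A new route can remove the restriction without any change in chemistry.

In your experiment, the things to be left untouched are the mechano-insensitive C-fibres responsible for axon-reflex flare. Cowhage spicules largely spare them, but injected extract recruits some, probably at deeper endings. You should expect vasodilation over about 14 cm² instead of about 1 cm². That is a radius of roughly 2 cm, so your test point would usually lie inside the flare. The extract also hurts more, and you could end up crediting itch with a change that came from pain or from the flare response.

We would run BAM8-22, which gives itch without widespread flare even by injection. Please supply it at 0.04 mg/mL, about 20 µM, in synthetic interstitial fluid at pH 7.4, and don't use the hundredfold stronger solution meant for loading spicules. If you want a second agent, choose β-alanine at 8.9 mg/mL. We'll pilot with vehicle and scan at baseline, 1.5 and 3.5 minutes to check that perfusion at the test point stays level.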